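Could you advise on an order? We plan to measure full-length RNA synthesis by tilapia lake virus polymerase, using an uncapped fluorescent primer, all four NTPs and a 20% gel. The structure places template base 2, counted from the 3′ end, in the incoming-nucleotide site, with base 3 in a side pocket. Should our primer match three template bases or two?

Look at what else needs the place where your primer must sit. When two reactants depend on one site, the one that fits better takes more turns there, and the other's product dwindles. Something similar is suspected when DNA breaks are labelled with fluorescent nucleotides: natural ones in the mix are probably added much faster, leaving some ends dark.

Your contested place is the incoming-nucleotide site, +1. A third match sounds more secure, but it requires a base that the protein has tucked away. The primer probably sits badly and loses to CTP, which pairs with base 2. It gives weak product with ATP and UTP, and none detectable once CTP is present. This enzyme makes no detectable unprimed RNA either, so you could mistake a good preparation for a dead one.

Order the two-match primer, whose 3′ end lies opposite the +1 base. The template's position in the enzyme should decide the overlap, whatever the duplex stability. Test it with ATP and UTP, provided your template allows extension with those, then add CTP, and finally use all four. The product should persist and lengthen as the template permits. Accept the primer only after it passes in the complete mix.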